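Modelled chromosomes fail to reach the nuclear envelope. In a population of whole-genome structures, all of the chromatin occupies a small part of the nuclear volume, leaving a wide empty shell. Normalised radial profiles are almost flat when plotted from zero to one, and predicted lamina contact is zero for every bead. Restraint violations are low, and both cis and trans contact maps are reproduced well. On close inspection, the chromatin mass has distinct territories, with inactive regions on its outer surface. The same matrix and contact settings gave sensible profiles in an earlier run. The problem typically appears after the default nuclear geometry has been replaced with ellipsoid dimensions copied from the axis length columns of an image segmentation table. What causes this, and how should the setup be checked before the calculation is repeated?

The most likely cause is that full axis lengths were entered where the software expects semiaxes. Segmentation tables usually report the whole length, so copying them doubles every dimension and gives eight times the intended volume.

The contact restraints still assemble a well organised genome, which explains the good maps and low violations, but it never meets the oversized envelope. Beads reach only about half the normalised radius, compressing the profiles and eliminating lamina contact.

Check the setup in this order:

- Compare the dimensions with those of the successful run and confirm the expected convention. A nucleus measuring 14 by 10 by 6 µm needs semiaxes of 7, 5 and 3 µm.
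- Compare the envelope with the chromatin's extent along each axis. Ratios near two support this diagnosis. A very different factor suggests pixels were read as physical units, while a mismatch mainly in z suggests incorrect slice spacing.
- Calculate the volume as 4πabc/3 using the entered values, and compare it with the segmented volume. An eightfold excess confirms the error. This also helps catch columns containing bounding boxes or differently scaled axes.
- Divide total bead volume by nuclear volume. Occupancy should resemble the earlier run, commonly about 0.2 to 0.4 depending on the method. If bead radii are derived from occupancy, make sure that they and the contact distances are recalculated.

After correcting the geometry, run a pilot of 50 to 100 structures from fresh coordinates in a clean directory, so that no cached geometry is reused. Chromatin should reach the envelope, inactive regions should gain lamina contacts, and in human cells chromosome 19 should generally lie further inside than chromosome 18.

If a gap remains, check that both homologues are present, then restore the default geometry and change one setting at a time. Rescaling the existing structures would distort their contact distances, so the full population does need recalculating.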